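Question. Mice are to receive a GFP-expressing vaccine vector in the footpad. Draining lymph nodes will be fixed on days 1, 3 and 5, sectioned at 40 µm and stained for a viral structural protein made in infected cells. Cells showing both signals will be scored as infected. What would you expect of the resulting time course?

Model answer. The score demands two signals at every stage of a changing process. Such a rule detects a cell only while the shorter-lived signal lasts, so it can grow stricter with time.

If GFP disappears before the viral protein, the curve will fall too early and exaggerate clearance. With GFP-expressing rabies vaccine in fox tonsils, the markers agree on day 1, but some strongly nucleoprotein-positive cells lack fluorescence from day 2, probably because nucleoprotein is more stable. For this mouse vector, that is only grounds for suspicion.

Compare the markers before choosing a definition. Survey sections without selecting for green, and tally double-positive, antigen-only and GFP-only cells each day, using thresholds from unvaccinated nodes. If intact antigen-only cells become proportionally commoner, and their signal is not merely engulfed debris, define infection by antigen and record GFP separately.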